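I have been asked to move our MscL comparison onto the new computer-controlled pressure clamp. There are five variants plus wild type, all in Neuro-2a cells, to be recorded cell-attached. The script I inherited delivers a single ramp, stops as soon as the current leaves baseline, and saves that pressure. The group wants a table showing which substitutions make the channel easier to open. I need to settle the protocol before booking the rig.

The stopping rule worries me most. A fresh patch often gives only small bursts, probably because the cytoskeleton carries the load, and these partial responses can start at similar pressures whatever the variant. The difference I want lies in the full responses that emerge with repetition. This script could overstate a sensitive variant's threshold nearly twofold, however precise the instrument is. I will rewrite the protocol.

1. I will use matched 6–10 MΩ pipettes throughout.
2. Each ramp will continue through any flickers to about 150 mmHg, followed by release and recovery.
3. I will try ten cycles, aiming for several full responses. There is no established optimum, so pilot recordings will fix the ramp rate, rest interval and cycle limit.
4. With variant and pressure hidden, I will label each sweep. Full means larger, less noisy and sharply closing on release. I will reject sweeps that never regain baseline.
5. I will take the threshold from the measured pressure at the first evoked current or clear slope change.
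6. Each patch will get separate partial and full means. The full means will determine the ranking, with cells as replicates, because pooling would dilute any difference.
7. My table will also show partial thresholds, cycles to conversion and the fraction that never convert. A missing full threshold will stay blank.

The basis for this is narrow and comes from manual suction in neurons, so I need my own checks. I will plot threshold against cycle to see whether the full responses settle, run the same script on reporter-only cells, and test whether excised patches match the full thresholds.

For comparison with published tensions, I will use τ = γ + rP/2, taking adhesion γ as 1.6–3.7 mN/m, r as the tip radius and P as suction at 133 Pa per mmHg. I will keep the early sweeps too, since they may better describe undisturbed cells.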